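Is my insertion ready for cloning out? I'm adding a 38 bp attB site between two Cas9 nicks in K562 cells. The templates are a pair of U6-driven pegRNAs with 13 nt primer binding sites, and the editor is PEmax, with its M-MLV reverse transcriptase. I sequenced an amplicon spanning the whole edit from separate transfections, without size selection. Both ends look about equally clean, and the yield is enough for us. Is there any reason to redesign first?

No, go ahead and isolate clones.

A 13 nt binding site does become an accuracy concern when LINE-1 ORF2p copies a polyadenylated RNA between nicks. That enzyme binds poly(A) preferentially and extends mismatched primers, so it seems to begin on the tail. About half the first-strand junction reads can then be faulty while the opposite end looks nearly perfect. In that system you would use sites of about 30 nt, which improve accuracy without the efficiency penalty of 50 nt.

Your enzyme is M-MLV reverse transcriptase, and U6-driven pegRNAs are made without a poly(A) tail. That route to error is absent, and 13 nt is an ordinary length for prime editing. Lengthening your sites on those grounds would only disturb a design that works.

Score the data as usual. Report exact intended edits divided by all quality-passing reads, and list indels, partial insertions and scaffold incorporation separately. Your amplicon already covers both joins. Then plate single cells, genotype across the site, and keep clones with the correct attB and no unwanted changes on the remaining alleles.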